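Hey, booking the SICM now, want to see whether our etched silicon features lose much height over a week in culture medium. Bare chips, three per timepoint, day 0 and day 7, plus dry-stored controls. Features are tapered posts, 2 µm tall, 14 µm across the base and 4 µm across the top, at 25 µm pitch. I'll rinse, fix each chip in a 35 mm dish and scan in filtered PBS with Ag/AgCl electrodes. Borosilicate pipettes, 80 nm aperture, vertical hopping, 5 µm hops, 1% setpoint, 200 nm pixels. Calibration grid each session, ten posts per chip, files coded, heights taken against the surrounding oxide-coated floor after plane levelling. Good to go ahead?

The first thing to work out is whether the pipette can follow these posts. Each wall rises 2 µm over 5 µm horizontally, a slope of about 22 degrees. A 200 nm step therefore raises the surface by only 80 nm, and our 5 µm hop clears the whole post more than twice over. The pipette's taper is much steeper than the wall, so its side should not touch before the tip senses the surface.

For sampling, we have about twenty pixels across each top and 11 µm of floor between bases, giving ample flat surface for levelling and measurement. At a 1% setpoint, the tip stops some tens of nanometres above the surface, and that offset should largely cancel between top and floor. Differences in surface charge matter little because the screening length in PBS is under a nanometre.

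Could the reference surface disappear along with the posts? Silicon in warm medium can lose very roughly a few to a hundred nanometres per day, while a proper oxide coating generally dissolves far more slowly. The floor should therefore be a reasonable reference, and height above it is the quantity we want anyway. Even the upper estimate leaves posts over a micron tall after a week.

Finally, consider scan time. A full 25 µm field contains about 16,000 pixels, so at roughly 20 to 50 ms per hop we need five to fifteen minutes per post, or a couple of hours per chip. That is about 1% of the week's exposure, and presumably cooler, so further dissolution should be slight. Levelling removes most steady drift, while the grid and dry controls cover changes between sessions.

I see little risk of any of these effects hiding a substantial height loss, although changes of only a few tens of nanometres may be hard to resolve. I am fairly confident in the design and would go ahead as planned.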